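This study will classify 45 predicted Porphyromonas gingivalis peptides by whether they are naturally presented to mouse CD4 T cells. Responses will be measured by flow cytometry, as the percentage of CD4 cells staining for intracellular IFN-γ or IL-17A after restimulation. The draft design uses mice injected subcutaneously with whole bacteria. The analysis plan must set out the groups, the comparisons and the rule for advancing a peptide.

A quick analysis would label every peptide at background "not presented" and risk rejecting real epitopes. Peptide recall after subcutaneous P. gingivalis priming can miss an epitope that is recognized during oral colonization, a finding limited to one epitope in the absence of a priming control. A cytometer depends on prior expansion of specific cells just as an ELISpot does, so the draft is amended as follows.

**Immunization.** Five groups will each receive nine peptides subcutaneously, at 100 µg per peptide with 25 µg LPS in incomplete Freund's adjuvant. A sixth will receive adjuvant only. This change matters most, since it expands rare cells independently of bacterial priming.

**Restimulation.** On day 12, CD4 cells from draining nodes and spleen will be cultured with naive splenocytes, labeled so that they can be gated out. Separate cultures will receive three-peptide subpools (25 µg/ml per peptide), killed bacteria (1 × 10^8 CFU equivalents per 200 µl), no antigen, or a polyclonal stimulus. Time will be allowed for antigen processing before secretion is blocked and cells are stained.

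**Scoring.** For each mouse, the net response is the cytokine-positive percentage of live CD4 cells with antigen minus that without antigen. A recall passes when net responses in immunized mice significantly exceed those to the same stimulus in adjuvant-only mice.

**Interpretation.** Peptide recall establishes that specific cells expanded. Bacterial recall establishes natural processing, which peptide can bypass by loading directly onto class II. Both are required.

**Resolution.** Each positive subpool from a group that also responds to bacteria will be used to immunize new mice. Their cells will be tested against its three peptides individually and against bacteria.

**Decision.** Peptides passing both recalls in this second round will advance to confirmation by tetramer enrichment at 25 nM in orally colonized versus sham mice.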